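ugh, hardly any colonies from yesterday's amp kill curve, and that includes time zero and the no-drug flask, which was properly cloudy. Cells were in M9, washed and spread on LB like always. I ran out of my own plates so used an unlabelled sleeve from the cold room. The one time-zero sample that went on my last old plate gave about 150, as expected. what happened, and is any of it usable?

That unlabelled sleeve is almost certainly the culprit, and my bet is that it contains an antibiotic. The cloudy no-drug culture failed on those plates, while time zero gave the expected count on your own, which clears the cells and the wash. A different or badly made medium is the runner-up.

To confirm, streak your strain on a leftover plate and on known LB, adding a resistant strain or two if you want to identify the drug. Mark the sleeve so nobody else gets caught.

Sadly, none of the counts from that sleeve are usable, even as ratios, because the few colonies may be resistant mutants or contaminants. The 150 is a valid starting density, but that is all.

If you kept the washed samples in the fridge, replate them today on good LB. Treat the result as a rough guide to curve shape and dilutions, because ampicillin-damaged cells can die or recover during storage. Anything left sitting in drug no longer represents its time point. You can give yesterday's plates another day in case they are simply minimal agar, but even then the counts won't be comparable with your usual LB ones.

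I'd pour and label fresh plates, start an overnight today and repeat the curve. Streak one of the new plates tonight so you know they work before you begin.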